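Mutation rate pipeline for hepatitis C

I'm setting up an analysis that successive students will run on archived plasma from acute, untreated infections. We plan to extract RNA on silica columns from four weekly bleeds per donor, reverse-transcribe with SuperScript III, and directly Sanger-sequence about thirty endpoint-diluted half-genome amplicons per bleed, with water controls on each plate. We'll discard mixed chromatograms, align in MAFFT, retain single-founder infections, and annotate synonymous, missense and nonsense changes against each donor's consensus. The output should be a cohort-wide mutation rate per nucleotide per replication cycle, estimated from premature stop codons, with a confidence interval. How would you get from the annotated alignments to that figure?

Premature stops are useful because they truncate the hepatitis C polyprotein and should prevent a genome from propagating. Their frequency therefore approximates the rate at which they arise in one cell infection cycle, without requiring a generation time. That holds only if each stop we count is a separate event. Could one mutation be read more than once? Intact genomes in the same cell might supply the missing proteins and let a defective lineage persist, and four weekly bleeds give repeated chances to sample it. Its descendants would raise the estimate and also violate the independence that a Poisson interval assumes.

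We need not know how common this is to choose a counting rule. Each donor contributes about 120 sequences, which at a few errors per 100,000 bases should contain around one new stop, spread over some 500 possible stop-creating changes. Hitting the same change twice by chance is very unlikely, so identical stops in one donor most probably share an origin, whether they occur in one bleed or weeks apart. The exception is a hotspot, so any sites showing excess G-to-A editing at tryptophan codons should be analysed separately.

Have the pipeline pool each donor's bleeds, group single-base stops by position and substitution, and count each group once. Sum these across donors as N. Let T be the possible stop-creating substitutions summed over all scored genomes, including identical ones, since each was a chance to see a new mutation. Report 3N/T, assuming three equally likely substitutions per site, with an exact Poisson interval. Note that reverse transcription errors and inherited stops seen only once probably leave it on the high side.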